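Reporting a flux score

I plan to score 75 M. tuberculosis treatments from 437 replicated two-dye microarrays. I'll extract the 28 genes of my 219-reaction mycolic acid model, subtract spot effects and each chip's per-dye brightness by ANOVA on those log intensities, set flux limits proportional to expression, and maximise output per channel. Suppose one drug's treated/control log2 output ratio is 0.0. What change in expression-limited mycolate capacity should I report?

I need to work out what the brightness correction removes. It should cancel differences in labelling, loading and scanning, which works when the genes used to estimate it are unchanged on average. Here it is fitted after extracting 28 genes from one pathway, many of them co-transcribed or co-regulated. Any shared response to the drug looks exactly like a brighter or dimmer channel.

How much could that hide? If all 28 fell fourfold, the ANOVA would subtract the whole two log2 units. Because maximal output scales with the flux limits, a true score of −2 would become 0.0. Coordinated induction would vanish too, and replicates or dye swaps would repeat the same subtraction. Such shared responses are quite plausible, since cell wall drugs can induce these operons and growth arrest can repress them.

So I wouldn't report unchanged capacity. The 0.0 says only that the limiting steps moved about as much as the 28-gene average, leaving the actual change undetermined. I would normalise each chip using all its genes, or suitable external controls, then extract the 28 and recompute without rescaling each channel separately. Only if the ratio stayed near zero would I report no change in modelled, expression-limited capacity.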